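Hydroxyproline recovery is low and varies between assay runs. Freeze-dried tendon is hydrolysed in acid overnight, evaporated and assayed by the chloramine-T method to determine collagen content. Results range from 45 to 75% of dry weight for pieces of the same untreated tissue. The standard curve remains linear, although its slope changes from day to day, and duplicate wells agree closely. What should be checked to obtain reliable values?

The main suspect is sample preparation, particularly incomplete hydrolysis or residual acid, with unstable reagents or colour development explaining the changing slope. Close duplicates only show that the final pipetting and reading are consistent. Tendon is usually about 70 to 85% collagen by dry weight.

To locate the problem in one run, spike samples with hydroxyproline before and after hydrolysis, assay a dilution series, and take purified collagen through the whole procedure. Poor recovery of the late spike, or corrected values that rise with dilution, indicates interference. Loss of only the early spike indicates handling losses. Good spikes with low collagen recovery point to incomplete hydrolysis.

- Residual acid impairs oxidation. Dry completely, redissolve in assay buffer and confirm that samples match the standards at about pH 6 to 6.5. If evaporation is inconsistent, neutralise with NaOH and match the salt in the standards.

- Hydrolysis needs consistent conditions. Use about 5 to 10 mg of minced tissue in 1 mL of 6 M HCl at 110 °C for a fixed 18 to 24 hours. Use PTFE-lined caps and weigh tubes before and after to detect leaks.

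- Chloramine-T deteriorates. Prepare it and Ehrlich's reagent fresh, and replace the solid if the slope keeps drifting. Typical conditions are 20 minutes of oxidation at room temperature, then 20 minutes of development at 60 to 65 °C in a water bath. Cool and read after a fixed interval, with standards on every plate.

- Freeze-dried tendon absorbs moisture quickly. Dry to constant mass, store in a desiccator and weigh promptly, since water and static both distort small weights.

Check the dilution factors and conversion as well, taking hydroxyproline as about 13.5% of collagen by mass. Then include an aliquot of one pooled hydrolysate in every run, and repeat runs where it deviates by more than about 10%. If that control is steady but pieces still differ, powder and mix the tissue before subsampling.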